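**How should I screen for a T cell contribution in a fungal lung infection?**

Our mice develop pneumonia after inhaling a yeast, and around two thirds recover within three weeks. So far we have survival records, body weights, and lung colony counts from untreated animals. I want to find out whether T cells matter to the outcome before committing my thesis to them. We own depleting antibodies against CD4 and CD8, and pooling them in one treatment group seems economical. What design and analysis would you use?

**Best answer:** Include each antibody alone from the beginning. T cells can injure tissue and hold each other in check, so mice lacking both subsets can survive better than mice lacking either. A pooled treatment could look inert even though both subsets matter. This reversal is known from one immunodeficient viral model, and several other models lack it, so treat it as something to check in your infection.

1. Randomize mice to isotype, anti-CD4, anti-CD8, or both antibodies, and run all groups together. The combined group reveals whether the subsets compensate for each other or the effect reverses.

2. Base your numbers on the single depletions. At your baseline, 80% power with three corrected comparisons requires about 25 per group if survival falls to 20%, and 70–80 if it falls to 40%.

3. Set aside a few animals for lung flow cytometry. Confirm that the targeted cells are gone and that the other subset's numbers hold up.

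4. Sustain depletion through recovery, weigh every day, and count lung colonies at about three weeks. Early burdens can look alike despite a later clearance defect. Label the late counts as coming from survivors.

5. Test each depletion against isotype with a log-rank threshold of 0.05/3. Also make corrected comparisons between combined and single depletions.

6. Calculate the interaction from the surviving proportions as S(both depleted) − S(CD4 depleted) − S(CD8 depleted) + S(control). For its approximate standard error, add S(1−S)/n across the four groups and take the square root.

7. Carry on if any depletion raises or lowers survival. If only weight or clearance changes, study how T cells resolve the disease. Abandon the idea only when confidence intervals for all three depletions exclude worthwhile effects.

8. Replicate any result in which losing one subset is worse than losing both, and score lung injury alongside burden. More injury without more yeast suggests immune damage. Measure early IgG and circulating interferon gamma before naming a mechanism, since CD4 depletion can lower both.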